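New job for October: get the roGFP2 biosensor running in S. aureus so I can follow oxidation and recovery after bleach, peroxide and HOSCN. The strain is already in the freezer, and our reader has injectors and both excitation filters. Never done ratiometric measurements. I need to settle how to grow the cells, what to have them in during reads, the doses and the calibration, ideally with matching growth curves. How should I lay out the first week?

Get calibration working first. On Monday, streak the sensor strain with selection, alongside its parent. On Tuesday, start overnights and set up excitation near 405 and 488 nm, with emission around 520.

On Wednesday, grow to OD 0.5 in TSB, wash, and resuspend at OD 1 in PBS with 10 mM glucose, since broth quenches bleach and recovery needs fuel. Using black plates, fix gains with 10 mM DTT and 5 mM diamide controls. Subtract parent fluorescence before calculating 405/488, and include both controls on every plate.

On Thursday, record a baseline, inject, and read every minute for two hours to catch recovery. Try 10 to 150 µM bleach, 1 to 100 mM peroxide and 25 to 200 µM HOSCN.

Repeat on Friday, diluting treated aliquots twentyfold into TSB for matching growth curves. If you add HOSCN directly to growing cultures instead, titrate your strain in LB first, since these doses may not slow growth in RPMI.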